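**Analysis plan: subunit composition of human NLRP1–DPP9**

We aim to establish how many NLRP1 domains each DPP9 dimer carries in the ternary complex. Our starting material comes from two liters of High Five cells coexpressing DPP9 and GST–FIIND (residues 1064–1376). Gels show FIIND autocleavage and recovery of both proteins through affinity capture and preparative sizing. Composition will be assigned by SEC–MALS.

A hasty analysis would report empty DPP9 and miss that the sample lacked an ingredient. Autocleavage leaves FIIND intact as a particle, releasing too little UPA for ternary assembly. The binary complex copurifies but dissociates on dilution. With a Kd near 3 µM and free FIIND (F) at 0.5 µM, occupancy is F/(Kd + F), or roughly 15%.

1. We will make a new batch with three viruses: DPP9, GST–FIIND M1184V to limit oligomers, and, crucially, SUMO–UPA joined directly at residue 1213.
2. A matched control will omit SUMO–UPA.
3. Both will undergo GST capture, tag removal and sizing, with void and oligomer fractions discarded.
4. We will reinject at 0.5–1 mg/ml and fit each part of any double peak separately.
5. We will read 190–200 kDa as bare dimer and 250–265 kDa as dimer with one FIIND and one UPA. Loading both protomers would give about 306 kDa.

Because other groups' results are mixed, we will claim assembly only if the heavier species requires added UPA. The inferred stoichiometry will apply only at the concentrations tested.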